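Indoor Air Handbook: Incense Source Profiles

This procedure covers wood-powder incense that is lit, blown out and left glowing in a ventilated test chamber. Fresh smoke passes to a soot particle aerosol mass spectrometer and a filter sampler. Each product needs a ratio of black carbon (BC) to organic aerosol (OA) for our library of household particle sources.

1. Resolve C₁⁺–C₂₅⁺, keeping C₂H₄O₂⁺ apart from C₅⁺, since they share m/z 60.

2. Reserve the BC assignment for C₁⁺–C₄⁺. Glowing incense is smoldering biomass, whose organics may char in the laser. The resulting clusters can raise apparent BC about tenfold, even after laser-off subtraction. Leave out C₅⁺ in particular, as it typically adds the most.

3. Estimate C₁⁺ from C₃⁺ using the calibrant's ratio, to avoid counting organic fragments.

4. Convert the four-ion nitrate-equivalent total to BC by dividing by collection efficiency times relative ionization efficiency. Calibrate on the same ions to keep the scale consistent.

5. Pair BC with OA from the same laser-on windows, because OA response differs between modes.

6. Inspect the fraction of cluster signal above C₄⁺. A value near 0.9 with a prominent C₅⁺ peak points to the artifact.

7. Treat the cutoff as provisional for incense. Before filing a profile, compare it with thermal-optical elemental carbon divided by 1.8 times organic carbon. Correct the organic carbon with a quartz filter behind Teflon, since quartz adsorbs vapors.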